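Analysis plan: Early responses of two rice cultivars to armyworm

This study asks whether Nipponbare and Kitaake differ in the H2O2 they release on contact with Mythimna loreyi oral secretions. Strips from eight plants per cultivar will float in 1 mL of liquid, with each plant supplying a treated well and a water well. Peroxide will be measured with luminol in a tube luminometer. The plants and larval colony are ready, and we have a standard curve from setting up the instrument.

Crude M. loreyi secretions suppress luminol light even at 1:500, so responding rice strips can appear inactive. Both cultivars could then look unresponsive whatever their true difference. We will therefore compare them using dialyzed secretions. Dilution would weaken the elicitor too, and heating or sterile filtration is unlikely to remove an inhibitor that behaves as a small molecule.

**Preparation.** We will pool regurgitant from late-instar larvae fed rice for at least three days and save a crude portion. The remainder will be spun at 14,000 × g for 10 minutes at 4°C. After measuring the supernatant's volume, we will dialyze it unheated in 3.5 kDa tubing overnight against several large changes of cold water. The contents of the tubing will be measured again and frozen in aliquots at −80°C. The spin, schedule and storage are working defaults.

**Acceptance check.** Water, crude material and dialyzed material will be read at working strength without tissue, five minutes after receiving either 2 µM H2O2 or no spike. Recovery is (spiked sample − unspiked sample)/(spiked water − unspiked water). If the dialyzed batch falls well below one, we will extend dialysis and make standards in that preparation. We will then confirm that it stimulates leaf tissue.

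**Treatment.** Rested strips will receive the retained fraction at 1:100, using 10 µL × (recovered volume/starting volume) per well. All wells will be sampled beforehand and at one, three and five hours.

**Analysis.** We will convert counts with the H2O2 curve, subtract each well's starting value, and subtract the change in its paired water well. Cultivars will be compared across the time course with plants as replicates.

**Scope.** Conclusions will concern the high-molecular-weight fraction, since fatty acid conjugates and short peptides may be lost. The inhibitor itself remains unidentified.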